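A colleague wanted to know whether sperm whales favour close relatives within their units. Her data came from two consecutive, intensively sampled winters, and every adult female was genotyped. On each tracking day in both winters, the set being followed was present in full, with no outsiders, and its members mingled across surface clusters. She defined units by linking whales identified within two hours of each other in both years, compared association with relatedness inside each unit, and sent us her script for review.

The first thing to consider is whether her units could contain sets of whales that really lived apart. That happens when a long record lets permanent links pile up between gradually merging units, or between matrilines that meet only some of the time. In such a record, association and modularity need examining year by year before membership is settled.

Her whales, however, were present as complete, mingling sets on every tracking day. Each link also had to hold in both of the only two winters sampled. There is no earlier period of separation in these data for pooling to conceal, and no subset that went off alone. Her unit list can stand without a search for mergers.

The rest of the analysis should go ahead in the ordinary way.

1. Keep membership as defined from the sightings, without adjusting it to fit the genotypes.

2. Count two whales as associated when they share a coordinated surface cluster, within about 40 metres.

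3. For each pair, divide the periods spent in the same cluster by the periods in which both whales were identified. Enter a zero denominator as missing, since it gives no information about preference.

4. Leave out pairs consisting of a mother and her dependent calf, whose closeness reflects nursing and care. Keep the calves' other pairs.

5. Correlate association with relatedness within each unit, and assess significance by permuting whale identities in one matrix. An ordinary correlation test would wrongly treat the pairs as independent.

6. Run the test with two-hour periods and again with daily periods, to see whether the answer depends on the time scale.

We recommend proceeding with her existing units. Her report should give the number of sampled members in each, because a unit with only a handful offers little power, and a nonsignificant result there would not show that kinship is irrelevant.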